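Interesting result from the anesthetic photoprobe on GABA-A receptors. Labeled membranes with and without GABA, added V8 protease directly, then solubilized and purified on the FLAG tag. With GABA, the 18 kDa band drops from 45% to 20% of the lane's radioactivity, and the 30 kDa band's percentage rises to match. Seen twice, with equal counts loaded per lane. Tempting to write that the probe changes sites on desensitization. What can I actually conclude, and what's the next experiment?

You can conclude that GABA changes the distribution of label between the fragments you recovered. My first suspicion is altered cleavage: GABA was still present during digestion, and protecting one V8 site would leave the same labeled residue in a 30 kDa precursor of the 18 kDa band. A nicked receptor might also shed labeled pieces in detergent, inflating the shares of those that stay with the tag. Equal counts per lane also hide changes in total labeling, and GABA exposure alone doesn't establish desensitization as the cause.

I'd do the following, in order:

1. Label without GABA, split the sample, and add GABA to one half only after photolysis. If digestion reproduces the shift, you don't need a change of site to explain it. Run the unfractionated digest, FLAG flowthrough and washes beside the eluate to check for lost fragments.
2. Label with and without GABA, then purify and denature both in SDS before digesting in about 0.1% SDS. A difference that persists through a V8 time course points to altered labeling. This also avoids selective recovery of fragments associated with the FLAG tag.
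3. Load equal receptor, measure absolute counts in intact subunits and fragments, and include excess cold anesthetic. That separates loss at one site from gain at another.

If the difference survives, identify the labeled residues by MS or Edman radiosequencing before claiming a new site, since a probe can label different subunits from a single interfacial pocket. If it disappears, but the unfractionated digest in step 1 shows the shift, you have evidence for a GABA-dependent change in protease accessibility, which is worth reporting.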